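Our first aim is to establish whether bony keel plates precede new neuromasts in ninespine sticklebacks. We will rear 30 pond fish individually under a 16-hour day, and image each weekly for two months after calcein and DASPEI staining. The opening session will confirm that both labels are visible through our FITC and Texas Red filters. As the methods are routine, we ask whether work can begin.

Reviewer's response. Not quite. The method is validated on its first use in each animal, yet the conclusion rests on its later uses. A label that works on a fresh specimen need not work on a previously labelled one, and structures that it misses look as though they haven't formed. Thus plates could appear to lead simply because the neuromast stain falls behind.

In threespine sticklebacks, repeating DASPEI is reported to make neuromast labelling unreliable, although weekly calcein works and the dyes can be combined. The effect is unexplained and findings elsewhere are mixed, so its extension to ninespines is a suspicion.

I recommend reserving six fish for weekly calcein alone. Sample the other 24 at three a week, giving calcein and, one or two days later, a single 15-minute bath in 0.025% DASPEI. Retire them after imaging and rank them by plate count. If the applicants need individual neuromast records, they should first test the full two-month schedule, comparing restained fish with stage-matched siblings new to the dye.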